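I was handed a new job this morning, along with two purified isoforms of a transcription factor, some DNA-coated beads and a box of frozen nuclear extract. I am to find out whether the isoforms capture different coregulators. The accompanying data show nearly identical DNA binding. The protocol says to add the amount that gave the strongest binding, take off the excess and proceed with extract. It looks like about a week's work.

The amount was chosen without any extract present. It tells me what loads the DNA, but I need to know what brings down coactivator. That yield can turn downward with more factor, even before the DNA is full. Taking off the excess is no guarantee, perhaps because bound factor later escapes and competes with the beads. The cause is unsettled and the effect may not be general, so I need my own curves.

I'll lock the other conditions and run both isoforms from start to finish at zero and twofold increments between 0.06 and 4 µg, going further if either extreme is best. I'll probe two established coactivators, a common epitope on the factor and a factor-independent loading control. One coactivator will set each input, at the least protein giving close to peak recovery over background. The other should recover well there too. I must resist evening up the amounts, even if they differ several-fold.

Then I'll compare three independent pulldowns side by side, recording absolute signal and background-corrected signal per retained factor. I'll believe a difference once it holds at flanking doses and in cells.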